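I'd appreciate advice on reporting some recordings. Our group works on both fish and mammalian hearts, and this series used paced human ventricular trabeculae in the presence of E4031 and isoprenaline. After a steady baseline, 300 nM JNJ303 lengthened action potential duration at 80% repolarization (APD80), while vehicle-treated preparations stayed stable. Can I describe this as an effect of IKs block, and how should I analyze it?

Prolongation points to a current only if the drug blocks that species' channel at the concentration applied. That condition fails in zebrafish, where JNJ303 lengthens action potentials while barely inhibiting Kv7.1/KCNE1. Your tissue is human, and 300 nM is within the range that blocks human IKs, so the usual interpretation is reasonable.

Subtract baseline APD80 from the treated value for each trabecula, then compare those changes with vehicle, accounting for preparations that share a donor. Report the difference and its confidence interval as the effect of IKs block during IKr inhibition and adrenergic stimulation.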